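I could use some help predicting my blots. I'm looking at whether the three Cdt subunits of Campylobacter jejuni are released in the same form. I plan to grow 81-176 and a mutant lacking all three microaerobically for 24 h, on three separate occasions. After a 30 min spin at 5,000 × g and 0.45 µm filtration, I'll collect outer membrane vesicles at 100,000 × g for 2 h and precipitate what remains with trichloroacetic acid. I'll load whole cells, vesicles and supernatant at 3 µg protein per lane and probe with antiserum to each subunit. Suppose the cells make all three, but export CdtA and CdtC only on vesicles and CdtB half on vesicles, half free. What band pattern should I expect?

Your low-speed spin and filter remove the cells, and the 100,000 × g spin then pellets vesicles along with anything in or on them. Free proteins of this size stay in solution and are recovered by trichloroacetic acid. Each antiserum therefore shows whether its subunit left the cell attached to vesicles, free, or both.

Broken cells could add protein to the released fractions, but to change the pattern they would have to supply a substantial amount of Cdt. Spinning at 5,000 × g is gentle, and modest lysis in a 24 h culture would release only a small share of proteins that are minor cell components to begin with. That might add a faint background, but it would not plausibly create a strong free band for CdtB alone.

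For 81-176, you should see the following pattern in all three preparations.

| Subunit | Whole cells | Vesicles | Supernatant |
|---|---|---|---|
| CdtA, about 30 kDa | Band | Band | Absent or trace |
| CdtB, about 29 kDa | Band | Band | Band |
| CdtC, about 21 kDa | Band | Band | Absent or trace |

The mutant should lack all of these bands in every fraction, so any band it shares with the wild type is cross-reactivity.

The two released CdtB bands need not be equally intense. Loading 3 µg per lane compares CdtB per unit of protein, so the fraction containing less total protein will give the stronger band, and that will probably be the vesicles. To recover the half-and-half split, multiply each signal by that fraction's total protein yield divided by 3 µg, or load equal culture equivalents.

The telling lane is the vesicle-depleted supernatant, where CdtB without CdtA or CdtC shows that the three subunits are not all released in the same form.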